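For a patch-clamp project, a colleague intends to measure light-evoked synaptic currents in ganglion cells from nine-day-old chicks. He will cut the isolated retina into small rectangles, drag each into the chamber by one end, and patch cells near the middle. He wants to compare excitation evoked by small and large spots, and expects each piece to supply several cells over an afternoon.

Patching in the middle will not protect these measurements from trouble at the edge. Minor mechanical injury triggers spreading depression in bird retina, and a wave can cross a small piece within a minute or two, suppressing light responses as it goes. If it arrived between spot sizes, the reduced current could pass for surround suppression.

Experience from chick multielectrode recordings is that corners tend to start these waves. Since the tissue is the same, he should borrow that preparation and check that it holds up on his patch rig. It is a workable default, although the benefit of rounding alone is unproven.

He should cut a piece 2–3 mm across without folds, round each corner, deliver it to the chamber on a spoon, and trim out forceps damage. He should also watch for a travelling milky front and repeat a standard flash before and after each spot series, since a good seal does not show that the circuit is responding. The rectangles and dragging should be replaced, and only series with stable flash responses should be compared.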